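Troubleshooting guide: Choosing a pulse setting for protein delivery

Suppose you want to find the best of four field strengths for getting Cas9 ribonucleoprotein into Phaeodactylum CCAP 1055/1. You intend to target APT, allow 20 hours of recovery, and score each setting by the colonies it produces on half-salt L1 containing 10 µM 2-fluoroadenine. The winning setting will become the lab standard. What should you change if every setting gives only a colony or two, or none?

Put 5 µg/ml adenine into the 2-fluoroadenine plates before you alter the pulse. On the drug alone, nearly all the colonies that newly edited cells could have formed are lost. Good delivery then looks like poor delivery, and the remaining counts are too small to rank. Raising the voltage in response may just kill more cells.

Do not be put off because wild type hardly grows at this adenine dose, or because the knockouts lack their adenine salvage enzyme. The supplement greatly raises the resistant colony yield despite both facts.

Repeat the series with equal cell numbers, the same recovery time and a guide-free control, all on supplemented agar. Count after roughly two weeks at 18 °C under 16 hours of daily light. Sequence both APT alleles from several colonies per setting.

Growth on the control calls for a look at the drug batch and plating density. Plates that are still all empty call for a look at delivery and viability. Otherwise, adopt the setting that gives the most edited colonies per cell electroporated.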